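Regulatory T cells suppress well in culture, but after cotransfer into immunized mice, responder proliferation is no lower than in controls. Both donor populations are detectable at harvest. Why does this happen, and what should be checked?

Most often, immunization provides a stimulus strong enough to override suppression of early division. In culture, Tregs are packed beside responders with limited IL-2 and costimulation. In a mouse, adjuvant activates dendritic cells, antigen is abundant, and Tregs may reduce responder accumulation or cytokine production with little effect on dye dilution.

Check the readout first. Compare absolute responder numbers and division profiles, since percent divided saturates easily. Confirm that a congenic marker excludes unlabelled Tregs from the responder gate, where they would resemble highly divided cells. Antigen-specific Tregs may also hold divided responders in the draining node while control cells leave, hiding suppression at a single harvest. More divided cells there with fewer in the spleen would suggest this.

Next, examine the Tregs in the draining node, because being detectable does not make them sufficient or functional. A low ratio to responders calls for more Tregs, while loss of Foxp3 calls for a purer sort or freshly isolated cells in place of induced ones. Specificity also matters: anti-CD3 activates all Tregs in culture, but few polyclonal Tregs recognize the immunizing antigen, so use antigen-specific cells where possible.

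For the next experiment, titrate antigen down over a hundredfold range and compare Treg to responder ratios of 1:1 and 4:1, with responder-only controls at each dose. At your chosen dose, measure division and numbers on days three, four and five in the node, spleen and, if feasible, immunization site, and cytokines around days five to seven. If suppression remains absent, use a milder adjuvant or none to test whether inflammation is overriding it.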